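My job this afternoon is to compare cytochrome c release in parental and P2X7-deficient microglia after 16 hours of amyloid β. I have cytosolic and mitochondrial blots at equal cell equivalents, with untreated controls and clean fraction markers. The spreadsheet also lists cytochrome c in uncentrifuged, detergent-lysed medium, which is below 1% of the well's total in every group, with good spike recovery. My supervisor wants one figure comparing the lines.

The usual measure is the cytosolic share, C/(C + M), with C and M the cytosolic and mitochondrial signals, and its weakness is that it misses anything exported. During long amyloid exposures, microglia appear able to send cytochrome c out in microvesicles, with loading dependent on P2X7. Where that happens, the line releasing more can seem to release less.

Here, though, the medium has been assayed for cytochrome c itself. It was never spun, so any vesicles were still present, and the detergent would have opened them. The spike shows that the assay works in this medium. The amount outside the cells is negligible in both lines, treated or untreated, which an LDH result alone could not have told me.

I will therefore calculate C/(C + M) for each sample and subtract the matching untreated value. The figure will show those increases and the difference between lines, in percentage points, with a confidence interval across independent experiments. There is no reason to add a vesicle preparation.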